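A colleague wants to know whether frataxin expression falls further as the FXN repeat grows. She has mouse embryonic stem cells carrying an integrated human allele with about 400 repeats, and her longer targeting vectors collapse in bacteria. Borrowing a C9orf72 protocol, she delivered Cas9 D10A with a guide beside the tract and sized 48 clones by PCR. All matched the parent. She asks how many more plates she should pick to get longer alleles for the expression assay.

Change the enzyme before picking more plates. Her expression comparison needs longer alleles, and the better route is one adjacent double-strand break made by wild-type Cas9. Nicking spares the flanks and expands C9orf72, but it has not been seen to expand the FXN or TCF4 triplet repeats. Cutting is unlikely to collapse her tract. Most clones should keep their length, and roughly 3% should gain about 100 to 250 repeats.

She should proceed as follows.

1. Choose one guide cutting unique sequence about 15 bp from the tract. Downstream cutting works at FXN, but pilot both sides if possible.
2. Precomplex about 120 pmol of wild-type Cas9 protein with 230 pmol of guide RNA, and electroporate two million cells without donor or drug selection. Subclone untreated cells as a control.
3. Plate on feeders, replate on gelatin after two days, and pick colonies ten days after electroporation.
4. Pick 200–300 colonies, expecting six to ten expansions. At frequency p, a 95% chance of at least one takes ln(0.05)/ln(1−p) colonies, or about 100 at 3% and 300 at 1%.
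5. Run PCR across the repeat beside parental DNA. A missing product may mean a deleted primer site and must not count as an expansion.
6. Confirm length, purity and mosaicism by long-read sequencing.
7. Sequence both flanks, expecting small indels at the cut. Recheck the guide site before any second round.

For the frataxin assay, she should compare expanded clones with siblings that were cut but did not expand. Otherwise, an effect of a flanking indel could be mistaken for an effect of length.

The yield rests on thin evidence, and other labs' results are mixed, so it may not hold in her line. She should check it on her first plate and update p. Nicks at other positions or on the opposite strand have not been ruled out.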